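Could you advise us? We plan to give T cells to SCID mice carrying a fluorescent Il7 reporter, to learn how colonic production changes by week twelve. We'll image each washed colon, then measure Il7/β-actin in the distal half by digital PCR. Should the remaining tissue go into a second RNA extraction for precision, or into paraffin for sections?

Your ratio assumes that its denominator is a neutral yardstick. If treatment moves the yardstick, repeating the measurement just makes a misleading answer more precise. Urine chemists meet this when they divide by osmolality: drinking lowers it, and any compound that doesn't dilute seems to rise.

Here the epithelium supplies both Il7 and much of the β-actin. If it shrinks, division largely cancels the loss, and you would overestimate what the whole colon makes.

In Rag-deficient mice, T cells can reverse epithelial overgrowth, dimming a reporter even as Il7/β-actin climbs. They consume IL-7, which apparently lifts receptor-dependent repression of the gene. Findings differ between labs, so treat this as a possibility to check with your strain and instrument.

Choose the sections. Measure crypt height and producers per crypt, then divide the fold change in background-corrected fluorescence by the fold change in producer number. That rough per-cell figure, and not the whole-organ signal, is what should agree in direction with your PCR.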